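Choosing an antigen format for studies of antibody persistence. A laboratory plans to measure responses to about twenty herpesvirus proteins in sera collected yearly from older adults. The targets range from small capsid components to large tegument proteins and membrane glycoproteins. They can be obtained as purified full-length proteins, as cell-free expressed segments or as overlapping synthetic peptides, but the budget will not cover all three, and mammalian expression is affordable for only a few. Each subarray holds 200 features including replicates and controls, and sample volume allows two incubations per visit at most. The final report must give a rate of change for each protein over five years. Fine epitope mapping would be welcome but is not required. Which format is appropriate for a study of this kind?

Cell-free expressed segments are the best main format, with the few affordable mammalian preparations reserved for glycoproteins. Segments make large tegument proteins manageable and retain some conformational epitopes, while targets such as gB and gH/gL need proper disulphides, glycosylation or partner subunits.

Express small capsid proteins whole, and divide larger proteins at domain boundaries into roughly 200 to 400 residues, overlapping by about 50. Around 50 cell-free products and four mammalian ectodomains in triplicate use 162 features, leaving 38 for empty expression reactions, IgG standards and buffer.

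Use the two incubations for two dilutions, such as 1:200 and 1:2,000, chosen in a pilot, because saturation hides slow decline. Run each person's visits together on one print lot with a titrated reference serum. Estimate each protein's rate from log reference units in a mixed model, keeping the same segments at every visit. Check that a protein's segments move together, since scoring only the brightest can hide change in the others. If it stays flat while they change, average the log values of all segments, including the brightest. Herpesvirus responses are often very stable, so report confidence intervals.

The alternatives suit different circumstances:

- Purified full-length proteins are better if validated preparations are affordable for nearly all targets, since each gives one direct measurement.
- Peptides are better when linear epitope mapping is the priority, but tiling twenty proteins would far exceed 200 features and miss conformational responses.

Before committing, test the panel with known positive and negative sera, and replace constructs that fail to separate them.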